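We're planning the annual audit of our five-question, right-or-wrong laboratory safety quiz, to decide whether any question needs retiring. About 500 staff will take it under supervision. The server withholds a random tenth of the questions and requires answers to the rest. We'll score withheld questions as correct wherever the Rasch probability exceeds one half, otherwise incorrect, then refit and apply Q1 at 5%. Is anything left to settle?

Staff ducking questions they can't answer would ordinarily be the concern, but only the server creates gaps here. That leaves the cutoff, which turns uncertain predictions into definite outcomes before you test them. Any such threshold treats "a little more likely" as "always", so the resulting counts depart from what the probabilities imply.

Your withheld questions will be scored entirely from each person's other answers, with no lucky guesses or careless slips. Q1 will see the distorted counts within score groups, and estimating the parameters again won't remove them. Even with only a tenth filled, expect a sound quiz to fail about one audit in five, sending you in search of a faulty question that doesn't exist.

Because assigning the likeliest score manufactures misfit, take that rule out first. Code withheld questions as missing and use marginal maximum likelihood on everything actually answered. If the audit needs completed records, award each missing mark by a random draw at its Rasch probability, for staff with at least three answers. Cross-check Q1 on those who received all five before you retire anything.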